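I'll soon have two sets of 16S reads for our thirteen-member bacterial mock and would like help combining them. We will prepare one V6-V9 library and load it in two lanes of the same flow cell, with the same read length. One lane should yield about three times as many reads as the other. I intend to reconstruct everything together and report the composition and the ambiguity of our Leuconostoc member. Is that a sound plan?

Yes, one pooled reconstruction is right for these data. Combining becomes a concern when the read sets cover different 16S regions. In a mock reconstructed from two regions, the joint fit improves average resolution while leaving a substantial minority of species less well resolved than by their better region alone.

Both of your lanes sample the same V6-V9 library. Pooling gives you a deeper sample of one region, and the model has no second region to reconcile with it. The unequal yields simply add together. Your pooled result already is the single-region result.

Concatenate the lane files, apply your normal quality filters and reconstruct them as one V6-V9 dataset. Merge the resulting groups by species, discard species totaling under 0.1%, and renormalize. Then collect the Leuconostoc candidates from all its groups, scale their weights p to sum to one, and calculate exp(−Σ p ln p), the effective number of candidates. Report that one value and its candidate list with the pooled composition, as you intended.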